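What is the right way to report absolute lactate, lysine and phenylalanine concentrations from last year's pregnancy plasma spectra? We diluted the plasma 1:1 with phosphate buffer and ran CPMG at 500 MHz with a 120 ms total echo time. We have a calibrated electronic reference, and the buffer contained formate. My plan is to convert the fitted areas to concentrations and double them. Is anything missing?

That gives only the visible concentrations. Protein-bound molecules lose their signal in CPMG, and lysine can read as little as half its total. When exchange is fast, the lost area tracks extra linewidth, so your existing spectra are usable.

Acquire protein-free standards with matching buffer, temperature and apodization. Fit one resolved line per compound in standards and samples, taking full widths at half maximum in Hz. Define B as the metabolite's width increase over its standard, less formate's increase, since nonbinding formate reports the shim.

At 600 MHz and 80 ms, the multiplier is about 1 + 0.567 × B, but your settings need their own calibration. Titrate albumin from 0 to 18 g/L into about 6 mM TSP containing formate. Regress protein-free TSP area divided by observed area against TSP's shim-corrected broadening. Use that line to scale each doubled concentration, up to factors of about three, without an additional T₂ correction.

Check against certified plasma, exclude lines too overlapped to fit, and label the values as linewidth-corrected estimates of total concentration.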